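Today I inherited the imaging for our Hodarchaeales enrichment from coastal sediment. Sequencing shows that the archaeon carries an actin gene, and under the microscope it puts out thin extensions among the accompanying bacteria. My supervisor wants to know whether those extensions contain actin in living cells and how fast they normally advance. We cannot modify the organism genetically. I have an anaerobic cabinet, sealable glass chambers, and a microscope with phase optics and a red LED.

Ordinarily I would buy the best probe for dynamic mammalian actin and measure everything from its fluorescence, but that could fail twice here. Eukaryotic performance is a poor guide to Asgard labelling, and a dye that does bind can slow what I am timing. Lokiarchaeum is barely stained by FastAct_X or SiR-actin. Original FastAct labels it, at the cost of about half its protrusion growth speed. The evidence is slim and my lineage is different, so I must check both points myself.

First, I will get SPY650-FastAct, the version with no suffix, and borrow the others for comparison if I can. I will wait for late exponential or stationary phase, aiming for more than a million target cells per millilitre and over a fifth of the community.

Inside the cabinet, I will mix one part stock into a thousand parts culture and prepare a dye-free twin. Both go into sealed chambers without poly-L-lysine, which could restrain movement. They will sit for no less than three hours, as I have no grounds to trust a quick mammalian incubation.

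I will begin near 22 °C under anoxic gas, taking 50 ms exposures at 640 nm every 20 seconds. Then I will adjust the dose to the lowest that shows extensions still moving.

For specificity, I need darkness in the bacteria and the twin. I will also treat separate aliquots with swinholide A. Going by Lokiarchaeum, about 50 ng/ml should halt extension and migration, while 100–250 ng/ml should lower fluorescence without erasing it. Cytochalasin B does too little there to be a useful control.

Finally, I will film the twin with phase optics, align all movies on the cell bodies, and draw kymographs along the extensions. Speed is the change in length over elapsed time. My supervisor will get actin location from the labelled cells, normal speed from the twin, and the labelled-to-unlabelled speed ratio as a measure of the disturbance.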